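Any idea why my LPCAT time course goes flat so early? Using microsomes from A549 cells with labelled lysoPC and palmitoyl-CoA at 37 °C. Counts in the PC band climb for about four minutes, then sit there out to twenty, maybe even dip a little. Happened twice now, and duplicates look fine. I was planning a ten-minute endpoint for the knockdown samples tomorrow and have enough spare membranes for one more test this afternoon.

My best bet is that you're running out of palmitoyl-CoA. Microsomal thioesterases and other acyltransferases compete for it, so it can disappear within minutes, and slow PC breakdown would explain the dip. Don't use ten minutes under these conditions, because a knockdown could reach the same plateau as the control and look normal.

The next possibility is that the lysoPC has gone, through acylation or lysophospholipase activity. Check your existing plates first, since a strong lysoPC band at twenty minutes rules that out. If it has been hydrolysed, an acyl label will appear in fatty acid and a choline label in the aqueous phase. Enzyme inactivation or product inhibition is less likely.

This afternoon, run your usual reaction for five minutes, sample it, and split the rest four ways. Add buffer, a second dose of palmitoyl-CoA, more labelled lysoPC at the same specific activity, or fresh microsomes, then stop them three minutes later. Whichever addition restarts PC formation identifies the limitation. If none does, suspect that both substrates are spent or that products have built up. Alongside, run a quarter of your usual protein for 0, 1, 2, 4, 6 and 10 minutes. If membranes are tight, prioritise this time course, because it sets tomorrow's conditions.

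Less protein is the best fix for either substrate running out, while an unstable enzyme needs a shorter incubation. Around 25 µM palmitoyl-CoA and 50 µM lysoPC are reasonable starting concentrations, but avoid large increases because both are detergents. Use a fresh palmitoyl-CoA aliquot in case the stock has hydrolysed.

Tomorrow, choose a time well inside the linear range, with less than about 15% of the lysoPC consumed. If today's test is unclear, use the reduced protein and stop at one and two minutes. Prewarm the mix, stagger the starts and quench directly in chloroform/methanol. Include a control with half the protein, since getting half the product shows that you could detect a 50% knockdown.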